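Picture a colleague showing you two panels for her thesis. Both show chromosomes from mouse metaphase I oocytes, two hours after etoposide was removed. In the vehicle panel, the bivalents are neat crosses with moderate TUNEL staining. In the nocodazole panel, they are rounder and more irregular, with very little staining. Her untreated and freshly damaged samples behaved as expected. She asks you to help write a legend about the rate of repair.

Those bivalents have stopped being crosses, and that should catch your eye before the brightness does. Damaged chromosomes lose their architecture when they recover without microtubules. In that state they can stain more faintly than repairing controls while still carrying breaks, presumably because the labelling enzyme is shut out. Access itself hasn't been measured.

She'll object that her controls worked. But freshly damaged chromosomes still label in nocodazole, and undamaged ones keep their shape in it. You need both insults, followed by the recovery period, to see the problem.

So have her count cruciform bivalents across her slides. If the difference holds, the legend should read, "TUNEL was lower after recovery in nocodazole, probably reflecting reduced labelling of altered chromosomes. This does not demonstrate better repair." She can't claim worse repair yet, either.

To go further, she needs comet assays, which lyse away the obstacle. She should compare (recovered − undamaged)/(freshly damaged − undamaged) between treatments, for both assays in every replicate. Tails that persist as TUNEL fades would reveal the damage her pictures missed.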